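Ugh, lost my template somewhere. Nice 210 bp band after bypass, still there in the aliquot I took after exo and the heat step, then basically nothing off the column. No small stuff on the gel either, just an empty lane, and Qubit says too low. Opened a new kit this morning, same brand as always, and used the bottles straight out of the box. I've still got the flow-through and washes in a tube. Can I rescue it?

Yes, very probably. With a new kit used straight from the box, the likely cause is that the wash concentrate never had its ethanol added. The DNA would have bound, then come off in the wash, so it should be in your tube.

Check the wash label and add the stated ethanol. Check the binding buffer too, as some need isopropanol. Then recover it this way:

- Measure the pooled liquid and add the kit's usual ratio of complete binding buffer, often five volumes. If a pH indicator shows it is too alkaline, add 3 M sodium acetate, pH 5.2, about 10 µL at a time.
- Pass it all through one fresh column in successive loads.
- Wash with the corrected buffer, spin dry and elute in 20 to 30 µL of warm elution buffer after a two minute wait.

If the volume is unwieldy, precipitate instead with 0.1 volume of sodium acetate, 20 µg of glycogen and one volume of isopropanol. Spin at full speed for 30 minutes and wash twice with 70% ethanol.

If the bottles turn out to have been complete, re-elute the original column and test the kit with some ladder before committing your sample. Keep every fraction until you see the 210 bp band again, and mark the cap once the ethanol is in.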